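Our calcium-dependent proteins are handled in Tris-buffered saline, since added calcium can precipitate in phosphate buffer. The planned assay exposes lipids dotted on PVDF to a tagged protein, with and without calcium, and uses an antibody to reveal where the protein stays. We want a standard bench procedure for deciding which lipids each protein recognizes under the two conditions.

1. Start dry membranes in fresh blocker already containing protein, for 1.5 hours. On hand-spotted PVDF in phosphate-buffered saline with Tween, this gives clearer, steadier spots, possibly helped by the longer incubation, whereas blocking first can lose them.
2. Check this in Tris, where it is the best bet. Run replicates both ways with controls, equal protein incubation times and one exposure.
3. Adopt the combined step unless pre-blocking matches or beats its signal, or combining lights up negative controls.
4. Confirm new interactions by liposome sedimentation, since either format can give false positives.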